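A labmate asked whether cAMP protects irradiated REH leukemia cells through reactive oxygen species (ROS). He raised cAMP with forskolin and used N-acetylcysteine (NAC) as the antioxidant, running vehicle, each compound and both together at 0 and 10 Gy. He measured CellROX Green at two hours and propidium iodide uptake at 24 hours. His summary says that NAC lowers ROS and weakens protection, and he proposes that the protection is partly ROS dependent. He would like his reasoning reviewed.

Compare the size of the protection with and without NAC, using the wells he already has. For each treatment, take 1 − (viability at 10 Gy / viability at 0 Gy). Vehicle minus forskolin gives the ordinary protection, and NAC minus the combination gives what remains under the antioxidant.

NAC does mislead in B-cell precursor leukemia when the agonist is 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP. Those pairings cause apoptosis without any radiation, which imitates a loss of protection and calls for a different scavenger, such as ascorbate. He used forskolin, however, and forskolin does not become lethal with NAC. His 0 Gy combination well provides the routine confirmation as he does the arithmetic. There is no reason to discard the experiment or replace the antioxidant.

His reading is therefore sound. Lower ROS together with smaller protection supports partial ROS dependence, and a second compatible scavenger would confirm it in the usual way. He should word the conclusion for forskolin specifically, because agonists differ in how much ROS they induce.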